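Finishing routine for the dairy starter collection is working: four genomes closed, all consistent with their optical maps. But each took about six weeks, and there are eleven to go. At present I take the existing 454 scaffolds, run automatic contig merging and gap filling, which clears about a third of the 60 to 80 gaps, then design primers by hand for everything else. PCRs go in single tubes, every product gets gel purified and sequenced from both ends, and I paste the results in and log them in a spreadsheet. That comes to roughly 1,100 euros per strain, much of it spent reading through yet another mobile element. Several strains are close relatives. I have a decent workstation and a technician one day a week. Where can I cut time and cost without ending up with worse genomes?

I would replace most of the PCR with one barcoded nanopore run of all eleven strains, since long reads span the mobile elements you keep paying to sequence. Outsourcing suits your limited technician time and typically costs 100 to 200 euros per strain, or roughly double with Illumina included.

Have your technician batch gentle, high molecular weight extractions with a good lysozyme step. Aim for 60 to 100x coverage and a read N50 above 10 kb, assemble with Flye, and polish with Medaka and then Polypolish using about 50x Illumina. Keep the Illumina, because 454 and nanopore both struggle with homopolymers. Skip size selection, which loses small starter plasmids.

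Send one closed strain and two new ones first. If the control matches your finished sequence, do the rest, checking against the 454 scaffolds and any optical maps. Expect around two months for the lot, with PCR only for doubtful joins.

Without resequencing, your existing repeat contigs may fill many gaps. Their tips often belong to just one locus, so strict mergers reject them elsewhere. BLAST 1,000 bases of each flank against all contigs, accept correctly oriented local overlaps above about 95% identity, and trim disagreeing repeat tips in favour of the flank, reusing repeats as needed. Check fills against read pairs, and test on a closed strain first, since overlaps depend on the assembler.

For gaps that still need Sanger, order the scaffolds against the nearest closed relative, batch design primers in unique flanks with Primer3, and reuse them across strains. Work in plates, clean single bands enzymatically, and script the trimming and logging. Use relatives only to predict joins, because mobile elements are exactly where they differ.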